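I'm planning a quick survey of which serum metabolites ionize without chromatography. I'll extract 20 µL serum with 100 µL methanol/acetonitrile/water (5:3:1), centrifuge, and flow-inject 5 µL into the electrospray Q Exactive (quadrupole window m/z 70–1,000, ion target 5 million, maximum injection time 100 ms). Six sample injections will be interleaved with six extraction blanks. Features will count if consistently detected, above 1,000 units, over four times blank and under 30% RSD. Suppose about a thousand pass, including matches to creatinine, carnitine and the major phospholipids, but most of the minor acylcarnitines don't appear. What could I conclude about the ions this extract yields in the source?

The Q Exactive collects ions until it reaches its charge target or time limit, and everything from m/z 70 to 1,000 shares that allowance. With serum arriving unseparated, phospholipids, salt clusters and other abundant ions will probably supply five million charges in roughly a few milliseconds or less, well short of 100 ms. A species carrying a millionth of the current then contributes about five ions, too few to detect reliably. So a minor acylcarnitine could ionize perfectly well and still be missing. Suppression in the spray could also remove it, and your blank and RSD filters can't distinguish the two.

You can conclude that the source yields at least those thousand features, including isotopes and adducts, but not that the absent compounds fail to ionize. I'd check the actual injection times, then rerun with narrow quadrupole windows, especially across m/z 200 to 450, avoiding the dominant peaks. That leaves the spray unchanged while letting weak ions accumulate, so any acylcarnitines that appear were being formed all along.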